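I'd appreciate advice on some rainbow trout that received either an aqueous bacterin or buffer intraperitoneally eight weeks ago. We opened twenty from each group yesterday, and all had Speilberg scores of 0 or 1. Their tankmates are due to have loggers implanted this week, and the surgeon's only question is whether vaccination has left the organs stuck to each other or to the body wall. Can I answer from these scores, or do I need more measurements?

You can use the scores you have. Low Speilberg grades mislead when they are taken as proof of overall safety, because trout can have pigment, fluid or microscopic fibrin without adhesions. Your surgeon is asking only about adhesions, which are what the scale measures. Tabulate the number of fish at each grade in both groups, and report that adhesions were absent or minimal in the sampled fish at eight weeks. No extra scoring or staining is needed for that answer, and these results give no reason to delay surgery.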